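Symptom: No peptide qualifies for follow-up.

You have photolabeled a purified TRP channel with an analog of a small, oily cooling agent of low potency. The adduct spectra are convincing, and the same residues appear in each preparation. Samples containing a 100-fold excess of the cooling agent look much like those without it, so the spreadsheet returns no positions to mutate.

Keep these sites as unresolved. Protection would strengthen them, but a true pocket can stay labeled if the probe binds more tightly or both compounds fit. Vary the probe across its active range and prefer sites whose labeled fraction rises early and levels off. Retry competition at the lowest measurable probe concentration. Advance saturating sites with independent structural or functional support, docking both compounds to find lining residues up to one or two helical turns from the adduct. How often unprotected sites prove real is unknown, so test each mutant's baseline function and drug response.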